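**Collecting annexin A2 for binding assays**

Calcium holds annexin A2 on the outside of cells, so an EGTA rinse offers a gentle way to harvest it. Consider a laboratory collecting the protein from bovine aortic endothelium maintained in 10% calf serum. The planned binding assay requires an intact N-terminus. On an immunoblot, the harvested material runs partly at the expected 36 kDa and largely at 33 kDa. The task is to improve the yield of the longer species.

Plasmin inhibition alone is unlikely to suffice. A chymotrypsin-like activity, probably serum-borne, can be the main source of the shorter species, while plasmin generates a fragment of very similar length. Either enzyme continues cutting when the other is blocked. Culture the cells with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin for up to 24 hours before harvesting. Because this remedy rests on one endothelial line, first compare neither, each and both inhibitors using a C-terminal antibody. Accept a preparation only when signal under 36 kDa is barely visible.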